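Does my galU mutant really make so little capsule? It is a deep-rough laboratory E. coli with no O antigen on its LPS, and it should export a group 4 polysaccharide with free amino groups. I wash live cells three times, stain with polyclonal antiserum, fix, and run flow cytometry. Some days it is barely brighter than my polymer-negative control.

You may be washing the capsule off, so move fixation to the start. Pellet once, gently, resuspend at 2 × 10^7 cells/mL in plain PBS with 0.5% formalin, and agitate overnight at room temperature. Then wash and stain. Formaldehyde probably holds the loose polymer in place through its amino groups, while polyclonal binding can survive. Your final fixation comes too late. Evidence extends to just one polymer, so compare both orders on split cultures, keeping the change if staining strengthens and steadies while polymer-negative and preimmune controls remain dark.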